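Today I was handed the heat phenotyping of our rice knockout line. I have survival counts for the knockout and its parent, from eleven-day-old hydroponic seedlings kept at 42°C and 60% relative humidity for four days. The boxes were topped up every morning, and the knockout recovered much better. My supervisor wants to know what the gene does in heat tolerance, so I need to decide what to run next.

Counts like mine arise from heat injury and drying together, because shoots can lose water faster than submerged roots supply it. My knockout might simply conserve water. I'll rerun both lines at 42°C in 60% and near-saturated humidity, keep replenishing, and score after ten days of recovery. I expect humid air to save more seedlings despite suppressing evaporative cooling. If the knockout's lead shrinks, water retention is implicated, while any remaining lead suggests additional protection. The evidence for this covers one cultivar background, so I'll pilot durations in ours, avoiding universal death or survival.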